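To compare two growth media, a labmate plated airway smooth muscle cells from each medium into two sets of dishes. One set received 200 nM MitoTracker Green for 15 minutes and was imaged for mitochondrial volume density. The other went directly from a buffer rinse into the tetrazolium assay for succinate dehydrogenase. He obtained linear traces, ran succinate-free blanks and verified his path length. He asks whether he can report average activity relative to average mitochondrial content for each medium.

He should go ahead and report the averages as planned. MitoTracker Green is a concern when activity is measured in cells that have already been loaded with it. In that case, rates can fall despite extensive washing and an artificial electron carrier, and matrix-targeted GFP is the better label. His activity dishes never received the dye, so it cannot have affected their rates. He has no reason to repeat or adjust them.

The ordinary calculation applies. He should take the linear change in optical density per minute at 570 nm and subtract the corresponding blank. Dividing by the product of 26,478 M⁻¹ cm⁻¹ and the path length in centimetres gives the formazan production rate. For each medium, he can then divide the mean rate by the mean volume density from the imaged dishes. Both media were assessed with the same stain, so the volumes share a common basis.

His legend should describe the result as a ratio of population means, which is what his question requires. It represents enzyme capacity under assay conditions and does not measure ongoing respiration.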